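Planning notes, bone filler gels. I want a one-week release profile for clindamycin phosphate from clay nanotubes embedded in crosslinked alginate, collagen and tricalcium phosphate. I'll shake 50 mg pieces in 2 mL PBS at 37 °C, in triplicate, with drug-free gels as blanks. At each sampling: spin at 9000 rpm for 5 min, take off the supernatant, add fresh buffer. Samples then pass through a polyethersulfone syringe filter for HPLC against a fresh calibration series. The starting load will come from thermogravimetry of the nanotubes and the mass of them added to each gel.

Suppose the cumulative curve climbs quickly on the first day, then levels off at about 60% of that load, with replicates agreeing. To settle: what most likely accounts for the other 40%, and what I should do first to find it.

Clindamycin phosphate is small and very water soluble, so loosely held drug leaves the nanotubes whenever they are wet, including during gel preparation. Its phosphate group can also bind to clay, calcium and tricalcium phosphate. Thermogravimetry tells me what went into the mix, which may exceed what the finished gel contains.

Could the syringe filter be taking the rest? Polyethersulfone binds little of such a hydrophilic drug. Roughly, if each piece carries a few hundred micrograms, the filters would have to retain around a hundred, where I would expect a few at most. That will not explain the plateau.

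Most likely, the other 40% either washed out during crosslinking and rinsing or remains bound in the composite. The fast early release makes preparation loss my first guess, but the curve cannot separate the two.

First I will break down fresh and day-seven pieces with citrate or EDTA, extract the solids and run HPLC, checking recovery with spiked blanks. If fresh pieces hold only about 60%, release was essentially complete and I should correct the starting load. If spent pieces hold the missing 40%, it is retained drug.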